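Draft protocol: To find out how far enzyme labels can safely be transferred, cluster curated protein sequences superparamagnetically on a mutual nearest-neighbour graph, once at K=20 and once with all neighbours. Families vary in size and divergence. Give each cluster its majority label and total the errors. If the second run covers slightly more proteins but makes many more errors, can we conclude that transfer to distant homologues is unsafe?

Comments: The two runs differ in how every protein is treated, as well as in which are included. A total taken after such a change mixes the cost of new cases with harm to old ones. Here established clusters gain links, probably smearing family borders, so distant homologues could be condemned unfairly. Previously clustered proteins can supply most of the extra errors while newcomers are largely right, although that proportion needs measuring on each dataset.

1. Score shared, gained and lost proteins separately. The error change equals the change among shared, plus errors among gained, minus former errors among lost.
2. For transfer itself, cluster at K=2, freeze the leaf clusters and reduce each to its most central member.
3. Cluster these with unassigned proteins at K=6, repeating at 20, 64 and all neighbours, and judge each stage's additions separately.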